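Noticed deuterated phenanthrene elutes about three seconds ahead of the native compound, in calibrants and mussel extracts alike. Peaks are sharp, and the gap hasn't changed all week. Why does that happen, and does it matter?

This is a normal isotope effect, and nothing needs fixing. Deuterated PAHs routinely elute slightly ahead of their native counterparts, and a few seconds is typical for phenanthrene-d10 on the usual GC columns.

Bonds to deuterium have a lower zero-point vibrational energy than bonds to hydrogen, making them slightly shorter on average and less polarisable. The labelled molecule therefore has marginally weaker dispersion interactions with the stationary phase and moves through a little faster. The effect per atom is tiny, but ten deuteriums add up to a visible shift. The size depends on the column and temperature programme, so another lab may see a somewhat different gap.

Sharp peaks and the same stable offset in calibrants and mussel extracts are just what a healthy system should give. The labelled compound still behaves almost identically through extraction, cleanup and injection, so it remains a good internal standard, and any small difference in response is covered by the calibration.

A few settings are worth having in the method:

- Give each compound its own expected retention time, and identify the native peak by its retention relative to the label, as measured in the calibrants.
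- Keep both ions, normally m/z 188 and 178, in the same SIM segment, with enough margin that trimming the column will not clip the earlier peak.
- Keep the native integration window narrow enough to exclude anthracene, which shares m/z 178 and elutes shortly afterwards. The same goes for anthracene-d10 at m/z 188 if it is in the mix.

The gap would only deserve attention if it changed in particular samples alongside distorted peaks or altered ion ratios, which would suggest an interference or a misassigned peak. Carbon-13 phenanthrene coelutes almost exactly, but there is no reason to pay for it here. Record the offset in the method so that a reviewer does not query it, and carry on with the samples.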